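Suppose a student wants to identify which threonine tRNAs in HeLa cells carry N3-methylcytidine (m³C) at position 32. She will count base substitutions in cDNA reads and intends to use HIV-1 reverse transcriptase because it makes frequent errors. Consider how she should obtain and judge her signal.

**How do the substitutions arise?** The methyl group disrupts base pairing, so reverse transcriptase may stop or insert a wrong base and continue. Continuing produces the informative reads.

**Which reaction should she choose?** She should use ProtoScript II in its supplied buffer with 1 mM dNTPs at 42 °C. It stops less than the HIV reaction in one synthetic m³C context and reveals nearly all known human tRNA sites.

**Which substitutions count?** Errors alone do not establish methylation. She should demethylate a parallel sample with AlkB and count only reproducible signals that then fall.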